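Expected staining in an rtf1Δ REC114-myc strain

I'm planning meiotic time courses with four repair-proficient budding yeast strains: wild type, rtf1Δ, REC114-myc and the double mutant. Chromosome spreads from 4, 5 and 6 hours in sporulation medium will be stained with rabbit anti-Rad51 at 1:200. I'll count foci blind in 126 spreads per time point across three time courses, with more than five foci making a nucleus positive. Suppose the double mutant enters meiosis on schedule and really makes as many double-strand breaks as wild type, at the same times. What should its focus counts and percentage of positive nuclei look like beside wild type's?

A spread shows the breaks that are carrying Rad51 at that moment, so the count depends on how fast breaks form, how long each focus lasts and how well it is detected. Your supposition fixes the first of these, leaving the other two as things that must cancel between strains.

Focus lifetime is the main concern. If the double mutant cleared Rad51 faster, it would show fewer foci despite making a normal number of breaks. To halve the count, though, it would have to roughly halve the time taken for homology search, strand invasion and Rad51 removal. Rec114 acts in break formation, and Rtf1 acts through transcription and histone modification, so neither change gives a good reason to expect that acceleration. Altered chromatin might shift resection or repair somewhat, but a large effect is unlikely. All four strains are repair-proficient, so you also aren't comparing one that accumulates breaks with one that clears them. Sampling at 4, 5 and 6 hours should help to reveal a signal that fades early.

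Detection should cancel well. The tag is on Rec114, while the antibody sees the same untagged Rad51 in every strain. Merging of neighbouring foci will cause some undercounting, but equally so at equal focus densities. The five-focus threshold could exaggerate a small difference if most nuclei sat near it, but nuclei at the height of recombination typically carry tens of foci, so this should matter mainly for cells entering or leaving that stage.

You should therefore expect the double mutant to look like wild type, with similar foci per nucleus and a similar percentage of positive nuclei at each time point, rising and falling together within culture-to-culture variation. A large, sustained deficit would argue against your supposition, and would be more plausibly explained by fewer breaks than by faster repair.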